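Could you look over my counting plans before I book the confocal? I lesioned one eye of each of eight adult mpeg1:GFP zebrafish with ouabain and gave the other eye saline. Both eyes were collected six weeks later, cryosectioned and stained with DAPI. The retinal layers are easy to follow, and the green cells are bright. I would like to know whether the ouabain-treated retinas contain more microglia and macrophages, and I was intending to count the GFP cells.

Go ahead and count the GFP cells. The time to distrust an mpeg1 reporter is roughly 24 to 72 hours after a destructive lesion, when many apparent macrophages lack signal and you need L-plastin counts backed by Mpx and H&E. Your eyes were collected at six weeks. Overlap between L-plastin and mpeg1:GFP is complete by 14 days, so you are well beyond that acute period.

Code the slides to hide the treatment, and image three or four non-adjacent sections per eye with the same settings. Mark out the inner retina, from the base of the outer nuclear layer to the base of the ganglion cell layer. Count each intact nucleus with GFP-positive cytoplasm around it, ignoring isolated processes.

Divide by the length in µm along the outer nuclear layer's base and multiply by 100. Using length keeps differences in regenerated tissue thickness from distorting the result. Average the sections for each eye, then compare ouabain with saline as eight pairs, reporting the mean difference and its confidence interval.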